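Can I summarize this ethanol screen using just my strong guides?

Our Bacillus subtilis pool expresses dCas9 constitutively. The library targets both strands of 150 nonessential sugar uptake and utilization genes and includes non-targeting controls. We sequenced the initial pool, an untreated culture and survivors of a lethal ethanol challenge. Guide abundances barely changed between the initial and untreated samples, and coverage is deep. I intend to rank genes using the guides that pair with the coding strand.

Yes, that ranking suits your library. It would leave a gap if you were targeting highly dosage-sensitive essentials, such as ribosomal genes. Constant dCas9 expression removes their strong guides before the challenge, so their milder template-strand guides have to be analyzed separately to reveal any shift toward tolerance.

You targeted nonessential sugar genes, and their guides held steady without stress. The strong knockdowns are therefore present to report on ethanol survival, and there are no missing genes to recover.

Choose a minimum untreated count based on where replicate agreement falls off, and require two passing coding-strand guides per gene. For each guide, take log2 of its ethanol frequency divided by its untreated frequency. Average by gene and report Z = (gene mean − non-targeting mean)/non-targeting standard deviation. Obtain P values by comparing each gene's guides with the non-targeting set in a Mann-Whitney test, then correct across genes.

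Your template-strand guides should be close to neutral, so averaging them in would only dilute real effects. Follow up the leading hits with individual knockdowns and colony counts.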